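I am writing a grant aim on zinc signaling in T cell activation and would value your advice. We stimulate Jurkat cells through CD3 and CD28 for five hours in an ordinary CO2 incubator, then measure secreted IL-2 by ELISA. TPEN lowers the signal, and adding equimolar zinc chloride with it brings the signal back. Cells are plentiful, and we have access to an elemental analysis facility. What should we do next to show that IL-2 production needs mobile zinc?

Make your next experiment a test of copper, because your data fit that metal equally well. Stimulate one batch of cells under four treatments: vehicle, TPEN, the membrane-permeant Cu(I)-selective chelator PSP-2, and PSP-2 precomplexed 1:1 with Cu(I). An extracellular chelator such as bathocuproine disulfonate would not ask the same question.

Tight buffering does not keep cellular copper safe from TPEN. With oxygen present, Cu(I) that passes to TPEN is oxidized and retained as Cu(II), so the transfer keeps going. Your zinc chloride occupies the chelator and dissociates slowly, which protects copper along with zinc. IL-2 would therefore recover in either case.

Prepare with a five-hour viability series for both chelators and the copper complex, since dying cells also secrete less IL-2. Center the PSP-2 series on 10 µM, which roughly halves copper in fibroblasts while sparing zinc, iron and manganese. Treat that only as a starting point for Jurkat cells. Once the four core treatments are on the plate, fill the remaining wells with more doses or your TPEN and zinc mixture, which is a control for chelator occupancy.

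Send washed pellets from parallel cultures to your facility for inductively coupled plasma mass spectrometry of all four metals. Oxidative trapping has been shown in buffer, so this is your check on what the cells really lose.

Write three possible outcomes into the aim.

- PSP-2 suppresses IL-2, and copper loading removes the suppression. Copper is then implicated, and the TPEN effect cannot be credited to zinc, though both metals could matter.
- PSP-2 depletes copper but only TPEN suppresses IL-2. Zinc is then a better candidate, and you should image it or manipulate its transporters, because manganese and iron are still possible.
- A metal-loaded chelator still suppresses IL-2. You should then look for an effect that does not involve removing metal.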